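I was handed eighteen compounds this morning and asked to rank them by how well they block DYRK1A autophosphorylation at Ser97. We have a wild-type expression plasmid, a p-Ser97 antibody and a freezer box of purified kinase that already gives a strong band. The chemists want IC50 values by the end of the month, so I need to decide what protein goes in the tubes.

I need kinase that starts low in p-Ser97 and gains it with ATP. This site is modified once, during folding, so our stock will not regain it after phosphatase treatment. Cold expression lowers the baseline, but cold-expressed wild type stays unresponsive, probably because it lacks the earlier activation-loop tyrosine phosphorylation. I therefore need both cold and a phosphomimetic.

I will make GST-DYRK1A-Twin-Strep carrying Y319E, with Y319D as a backup. Tyr321 stays intact, since acidic substitutions there cause aggregation. I will induce a cold-shock vector in E. coli with 1 mM IPTG for 24 hours at 6 °C, then purify cold on Strep-Tactin and glutathione resin, leaving the protein on the beads.

First I will check that the mutant gains p-Ser97 with ATP and wild type does not. Then, at 37 °C, each sample gets compound for 30 minutes, 0.1 mg/ml BSA for 30 more, and 100 µM ATP for two hours. I will blot, calculate (compound − no ATP)/(vehicle − no ATP), and fit four-parameter logistic curves. The mutant probably mimics folding only partly, so hits need confirming on wild type, with compound added before translation.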